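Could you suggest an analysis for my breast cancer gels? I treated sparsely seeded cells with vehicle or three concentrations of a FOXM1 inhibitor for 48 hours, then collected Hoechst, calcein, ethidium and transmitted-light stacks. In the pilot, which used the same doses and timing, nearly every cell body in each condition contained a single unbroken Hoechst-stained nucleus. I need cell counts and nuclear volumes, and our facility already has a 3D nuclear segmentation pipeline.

Use the facility's pipeline. Nuclear counting becomes misleading when treatment leaves cells without visible nuclei or breaks nuclei into pieces, and in that case cells must be defined from a whole-cell stain. Your pilot covers the same doses and timing and shows one nucleus per body, so a nucleus is a sound stand-in for a cell.

1. Check the voxel dimensions in the image files, since an incorrect slice spacing will distort every volume. Select the same depth range and sampled volume for all gels.
2. Subtract background from the Hoechst channel and choose a detection threshold using background and vehicle cells at matching depths. Apply the same rule throughout the experiment.
3. Segment nuclei in three dimensions, so that a nucleus spanning several slices is counted once. Separate touching nuclei with the pipeline's watershed step.
4. Set the minimum object size after viewing both vehicle and top-dose images. It should remove specks while retaining the smallest real nuclei.
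5. Apply a consistent counting rule at the stack boundaries. Leave clipped nuclei out of the volume measurements, because they will appear artificially small.
6. Export one row per nucleus, with its gel, dose, depth, volume and ethidium status. That lets you report membrane-damaged cells alongside the total.
7. Compare the automated counts with blinded manual counts in a few fields from each condition, and look over the outlines for merged or split objects. This is the ordinary check for any segmentation.
8. Calculate cell density as nuclei counted divided by imaged volume, and summarize nuclear volume with a median and spread for each gel. Compare doses using gels as the units, accounting for independent experiments, because cells sharing a gel are not independent replicates.

You can then read a lower nuclear count as fewer cells, and the volume distribution as representative of the cells you imaged.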